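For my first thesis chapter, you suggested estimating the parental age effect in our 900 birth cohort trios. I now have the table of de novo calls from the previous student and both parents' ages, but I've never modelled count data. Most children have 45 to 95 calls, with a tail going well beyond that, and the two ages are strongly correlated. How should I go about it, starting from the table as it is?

I'd use negative binomial regression with both ages in the model, but investigate that tail first. Counts of 45 to 95 are normal for whole genomes, whereas those far above 100 are often technical and can distort your slopes.

Find out how the table was filtered, then plot each child's count against paternal age, coloured by batch. For outliers, check parentage, contamination, parental coverage and DNA source. Allele fractions well below 0.5 suggest somatic mutations or artefacts, while many calls in gnomAD suggest missed inherited variants. Plot their calls by position too. Hundreds in one region can mean that an acquired deletion in a parent's blood is making inherited variants look new. If that parent has lost heterozygosity there, mask the region or drop the trio. Set exclusions on quality rather than count alone.

With one row per child, run MASS::glm.nb(count ~ father_age + mother_age, data = d, link = identity) in R. This allows more scatter than Poisson regression and gives slopes in mutations per year. Expect roughly 1.3 to 1.5 for fathers and 0.4 for mothers. Centre both ages at 30 so the intercept is meaningful, and add batch if it matters. If callable genome size varies much, use the default log link with offset(log(callable_bases)), which gives proportional effects instead.

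Correlated ages widen the confidence intervals, but 900 trios should separate the effects. Keep both, because otherwise the father's slope absorbs the mother's. Finally, refit after any exclusions, since extreme counts can hide milder outliers. Plot residuals against each age and report the fit with and without any unexplained outliers.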